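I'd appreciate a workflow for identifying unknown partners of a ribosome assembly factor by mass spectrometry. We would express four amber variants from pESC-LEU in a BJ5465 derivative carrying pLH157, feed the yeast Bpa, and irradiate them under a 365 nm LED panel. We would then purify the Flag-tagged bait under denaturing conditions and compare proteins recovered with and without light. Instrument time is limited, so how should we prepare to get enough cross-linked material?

Your yield depends first on the plasmid. In this yeast system, a leucine tRNA gene in the LEU2 region of pESC-LEU greatly reduces the amount of Bpa incorporated at amber codons. That knowledge comes from using the vector at the bench, with no documented comparison to cite. The loss occurs during translation, so it applies just as much to an LED panel and a mass spectrometer as to a lamp and a blot. Bait without Bpa cannot capture partners through it, and growing bigger cultures only scales up an inefficient preparation.

1. Locate tRNA3-Leu on the vector map. It begins 463 nucleotides upstream of the LEU2 start codon.
2. Inactivate it by digesting empty pESC-LEU with HpaI and SfoI. Gel-purify the backbone and religate it, which needs no fill-in because both enzymes cut blunt.
3. Convert the Flag tag to 3×Flag. Replace GAL1–10 with the assembly factor gene, its native promoter and one amber codon per construct.
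4. Sequence all four constructs, including the deletion junction, and introduce each into your strain with pLH157.
5. Begin with growth at 30°C in selective SD medium containing 0.5 mM Bpa, and harvest at an A600 of about 1.0.
6. Wash the cells, resuspend them in ice-cold 2% glucose and divide them equally.
7. Irradiate one portion on ice. Start at 54,000 J/m², which takes 15 minutes at 6 mW/cm², and adjust the time to your panel's output at the sample. Keep the other portion dark on ice.
8. Lyse and purify both portions identically, digest the recovered proteins, and look for those enriched by irradiation.

Start the HpaI–SfoI digest this week, and book the instrument for samples made from the deleted backbone.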